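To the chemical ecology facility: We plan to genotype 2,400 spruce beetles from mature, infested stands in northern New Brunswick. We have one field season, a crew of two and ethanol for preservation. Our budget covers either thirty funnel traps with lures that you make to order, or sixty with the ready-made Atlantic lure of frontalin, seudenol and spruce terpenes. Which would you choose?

We would start by asking whose signal the ready-made product reproduces. Chemical communication can differ across a species' range, and even a bait sold for your region may be unlike what the residents release. Where that is so, each trap can underperform by more than extra traps will make up.

That is probably the trouble with the Atlantic lure. It includes frontalin and lacks MCOL, while a blend modelled on eastern spruce beetles does the reverse. At about 25 beetles per trap or fewer, sixty traps would bring in perhaps 1,500 at most. You would double your servicing and still have empty wells on your plates.

Take the thirty traps, and let us load them with MCOL, seudenol and spruce terpenes, without frontalin. In New Brunswick this gives roughly four to eleven times the catch per trap, so half as many traps should still collect at least about twice as many beetles. The evidence is narrow, so follow your running total from the first collection. Please don't ask us to add frontalin as insurance. It hasn't been shown to repel them, but the blends tried with it do much worse. Hang the traps at least 15 m apart, and sort out eastern larch beetles before extracting DNA, because they can form a quarter of the Dendroctonus caught with this blend.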